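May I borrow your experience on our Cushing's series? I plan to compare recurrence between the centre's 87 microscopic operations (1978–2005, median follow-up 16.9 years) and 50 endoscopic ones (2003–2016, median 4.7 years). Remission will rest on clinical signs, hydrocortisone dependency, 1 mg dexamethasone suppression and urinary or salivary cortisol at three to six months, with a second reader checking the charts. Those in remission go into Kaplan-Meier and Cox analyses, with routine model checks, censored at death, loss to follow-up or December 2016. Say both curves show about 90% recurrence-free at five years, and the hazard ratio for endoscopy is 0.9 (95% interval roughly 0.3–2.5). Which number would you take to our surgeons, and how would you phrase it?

The most obvious difference besides technique is observation time. Cushing's can recur after a decade, so crude recurrence percentages would flatter endoscopy. Your analysis handles this by comparing patients at equal times after surgery. With median follow-up of 4.7 years, perhaps 15–20 endoscopic patients remain at risk at five years, enough for a rough estimate. Late microscopic recurrences contribute essentially nothing to the hazard ratio once no endoscopic patients remain for comparison.

The other difference is era. Imaging, cortisol assays and surveillance changed, and a common remission definition cannot fully cancel that. Salivary testing may detect recurrence earlier, while better initial testing may exclude persistent disease that once passed as remission. These effects pull in opposite directions, and would need to shift the hazard ratio roughly threefold to turn your result into a clear difference. That seems unlikely, although the historical comparison deserves a mention.

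I would lead with the five-year figure, showing each group's confidence interval and number at risk, and give the hazard ratio in support. You could say: “Among patients who achieved remission, about nine in ten were recurrence-free at five years with either approach. We detected no difference, but the data are compatible with endoscopy having about a third to two and a half times the recurrence rate (hazard ratio 0.9), so we have not shown equivalence. The operations largely come from different eras, and it is too early to compare late recurrence.”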